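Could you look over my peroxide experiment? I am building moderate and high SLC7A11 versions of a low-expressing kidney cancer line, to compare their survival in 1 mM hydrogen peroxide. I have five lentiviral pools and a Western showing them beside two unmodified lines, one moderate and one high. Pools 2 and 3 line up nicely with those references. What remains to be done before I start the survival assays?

Assign "moderate" and "high" from cystine uptake first. Pools 2 and 3 are likely to undershoot, since even modest amounts of added SLC7A11 tend to transport less than an equal amount of endogenous protein. It probably has to compete for SLC3A2, which other transporters also need to reach the membrane.

Assay all five pools, the parent and both references together, before any peroxide, which itself raises uptake. Use a linear-range [14C]cystine incubation and an erastin control. Calculate:

Fold uptake = background-corrected counts per cell ÷ parental background-corrected counts per cell.

Pick the pools that reproduce each reference's value, expecting their bands to be heavier than the corresponding reference band. Make stronger pools if necessary. No conversion factor can replace this measurement, because the mismatch is known from only a few lines with tagged constructs.

Finally, include both references in the survival assay and check that your pools behave like them. At your dose, around fivefold uptake can protect, whereas uptake approaching tenfold can increase death. An underpowered "high" pool could therefore reverse your conclusion.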